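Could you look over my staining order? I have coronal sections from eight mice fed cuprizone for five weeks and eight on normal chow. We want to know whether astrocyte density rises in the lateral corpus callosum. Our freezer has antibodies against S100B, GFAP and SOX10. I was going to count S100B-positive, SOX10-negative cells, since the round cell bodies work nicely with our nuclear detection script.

Make GFAP your starting choice. Although S100B labels nearly all GFAP-positive cells at the demyelinating midline, laterally it can miss roughly a third, in controls too. SOX10 exclusion cannot bring those cells back.

Before committing, stain spare sections from both diets with all three antibodies and DAPI. In your lateral fields, divide the SOX10-negative cells carrying each marker by those carrying either. Choose the marker whose fraction is high and similar in both groups, even if that means counting by hand. Report marker-positive astrocytes, since cells lacking both remain invisible.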